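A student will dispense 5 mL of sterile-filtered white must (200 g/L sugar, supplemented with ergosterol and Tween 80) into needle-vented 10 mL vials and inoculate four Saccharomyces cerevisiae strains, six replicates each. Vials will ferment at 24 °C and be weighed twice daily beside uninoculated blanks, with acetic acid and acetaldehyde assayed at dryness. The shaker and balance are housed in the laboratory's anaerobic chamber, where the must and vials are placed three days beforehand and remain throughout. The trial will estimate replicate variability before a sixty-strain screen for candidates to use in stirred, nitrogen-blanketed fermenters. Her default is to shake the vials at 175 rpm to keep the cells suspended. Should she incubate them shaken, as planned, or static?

Weight loss registers everything leaving a vial, chiefly CO2 with some water and ethanol. Each vial holds 1 g of sugar and should lose nearly 0.5 g, which is ample for a milligram balance. The blanks track background evaporation, and vapour carried out by the fermentation gas should add only around ten milligrams.

The obvious objection to shaking small vented vials is oxygen entry, which could alter kinetics, acetic acid and acetaldehyde, and favour strains that disappoint under nitrogen. Here, however, both shaking and weighing take place inside the anaerobic chamber, and the must and vials have three days to lose oxygen beforehand. Shaking has essentially no oxygen to transfer. The opposite concern, that yeast will stall because they cannot make sterols and unsaturated fatty acids anaerobically, is met by the ergosterol and Tween 80.

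A low acetaldehyde reading could reflect stripping as well as low production. Yet stripping is driven mainly by the roughly 250 mL of CO2 leaving each vial, a volume set by the sugar whether or not the vial is shaken. A needle allows little other gas exchange, and the production fermenters will also lose volatiles as they vent. Shaking releases supersaturated CO2 more steadily too, which should help the weight curves.

Static incubation would allow cells to settle, so differences in flocculation and local sugar supply could appear as differences in fermentation performance. Those effects would be less relevant in a stirred fermenter. The trial also needs to estimate variability under the conditions of the eventual screen, and four strains with six replicates give twenty degrees of freedom for a pooled estimate, which is reasonable for planning.

Suspended cells without oxygen are the closer match to the intended process. She should shake the vials at 175 rpm, as planned.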